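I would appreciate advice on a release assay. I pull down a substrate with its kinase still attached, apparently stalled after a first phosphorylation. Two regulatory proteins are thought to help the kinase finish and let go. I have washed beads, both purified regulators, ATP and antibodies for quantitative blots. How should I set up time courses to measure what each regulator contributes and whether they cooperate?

Your curves will reflect whatever state the kinase is in after washing. In cells, a stalled kinase may retain ADP until regulators speed its exit. If isolation empties the pocket, ATP enters freely and drives rapid release without help, hiding the regulation.

Put the ADP back first. Borrow the aPKC–Par6–Lgl conditions of 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2. Start with 10–15 minutes and no washout, although both choices need verifying.

At 16 °C, take a starting sample, add regulators and immediately supply 100 µM ATP. Separate beads at intervals over 15 minutes, normalize kinase/bait to the start, and compare early slopes. Run ATP alone, each regulator with ATP, both with ATP, and both without it.

This should help only if ADP departure is your kinase's regulated, rate-limiting step. Test that by running ATP alone on loaded and unloaded beads. Loading should strongly slow release, and the regulators should restore it. If a fast initial drop remains, load longer or raise the ADP.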